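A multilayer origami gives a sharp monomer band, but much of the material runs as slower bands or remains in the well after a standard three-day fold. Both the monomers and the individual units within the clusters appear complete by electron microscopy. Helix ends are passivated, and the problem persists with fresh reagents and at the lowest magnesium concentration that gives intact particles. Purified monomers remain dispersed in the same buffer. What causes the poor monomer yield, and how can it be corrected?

The likeliest cause is the long anneal. Folding often finishes within hours, and finished particles probably associate while kept warm in the folding mixture. Stable purified monomers argue against ordinary stickiness.

Find the folding window, which can lie above 60 °C, by light scattering (a fluorometer with both wavelengths at 350 nm works). Cool from 67 °C at 30 minutes per degree, noting where intensity jumps and how soon it plateaus. Then denature at 67 °C for 15 minutes, step through only that window with those dwells, and cool quickly to 4 °C. Confirm by gel and microscopy.

If clusters persist, staples may be crosslinking scaffolds. Lower the scaffold to 2 to 5 nM with each staple at 100 to 200 nM, so that sites fill before scaffolds meet. Concentrate after purification.

Failing that, add the staple pool back to purified monomers at room temperature, and if clusters return, redesign any self-complementary extensions. Otherwise, reroute staples to give each one a strong seed domain, gel-purifying monomers meanwhile.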